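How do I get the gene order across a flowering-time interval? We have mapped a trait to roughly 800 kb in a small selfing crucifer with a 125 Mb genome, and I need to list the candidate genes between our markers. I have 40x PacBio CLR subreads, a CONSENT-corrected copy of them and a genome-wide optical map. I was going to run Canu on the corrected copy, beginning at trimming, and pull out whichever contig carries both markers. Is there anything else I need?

Change Canu's input to the raw subreads. Using CONSENT instead of its built-in correction can leave you with an NGA50 in the tens of kilobases and only about two-thirds of the genome. Your interval would be in pieces, with candidates silently missing. This can happen even with reads that miniasm assembles well.

1. Run full Canu from raw reads with `genomeSize=125m`.
2. Run miniasm on the corrected copy. Also run it on raw reads and polish, as correcting first sometimes fragments miniasm's output.
3. Compare contiguity, misassemblies and base accuracy. Check that overall length and length in contigs over 50 kb both come near 125 Mb. Use your whole real dataset, since small or simulated trials can mask the failure and pick the wrong winner.

If miniasm with corrected reads looks competitive, your map may improve it further.

4. Digest its contigs computationally with the map's enzyme and align them to the map, retaining even low-scoring placements. Single reads carry too few sites to place reliably.
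5. Number the map fragments consecutively, keeping chromosomes separate.
6. Label each read with the fragments covered by its best contig alignment. Leave it unlabeled if that contig is unplaced.
7. Renumber within each chromosome to close gaps from unused labels.
8. Reassemble with Kermit, which discards overlaps between reads whose labels are neither shared nor adjacent. Turn off label propagation, which can cost a few percent of the length.

Expect a modest gain from the map, perhaps a tenth in NGA50, which is far less than is at stake in choosing Canu's input. The benefit is unproven for maps with real errors, so compare against the unguided assembly. Evidence on the CONSENT problem is also limited, which is why step 3 matters.

Finally, locate your markers in the best polished assembly, confirm continuous read support between them, and annotate that stretch.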